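A grower would assume that a vigorous lettuce with yellow pollen will set seed. I read that plants strongly expressing the red pigment reporter RUBY often barely do. They seem to be male sterile, possibly from the cost of making pigment. What strikes me is that a structure can form and look right without being able to do its job.

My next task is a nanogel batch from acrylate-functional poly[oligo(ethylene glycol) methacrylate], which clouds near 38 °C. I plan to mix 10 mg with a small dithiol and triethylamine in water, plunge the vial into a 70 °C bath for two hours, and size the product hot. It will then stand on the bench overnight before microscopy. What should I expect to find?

I too would be trusting formation as proof of performance. The hot particles are my yellow pollen, and lasting the night takes covalent bonds that sizing can't see. I could log a success and have nothing to image.

Lettuce says nothing about the chemistry, but the limited evidence on this polymer does. The all-water route gives small aggregates that dissolve when cool, probably because dithiol and amine remain largely outside.

I'll dissolve my 10 mg in 20 mL of THF, add half a mole of dithiol per mole of acrylate and catalytic triethylamine, and promptly drip it into 60 mL of vigorously stirred 70 °C water, vented in the hood. After two hours I'll cool a sample, and book the microscope only if the particles swell and persist.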